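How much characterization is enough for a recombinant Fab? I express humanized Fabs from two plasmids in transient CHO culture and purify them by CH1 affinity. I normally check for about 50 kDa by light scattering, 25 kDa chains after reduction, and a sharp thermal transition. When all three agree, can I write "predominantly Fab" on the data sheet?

Not yet. You have shown only a stable, disulfide-linked dimer containing CH1. Two heavy-chain Fd fragments joined together pass all those checks. BiP usually holds unpaired heavy chains inside the cell, but certain humanized sequences self-pair and get out despite light-chain co-transfection.

Run intact LC-MS without reduction, and compare the peaks with predicted Fd–light, Fd–Fd and light–light masses, corrected for modifications and the 2 Da lost per disulfide. Merely finding both chains after reduction leaves a mixture possible. Meanwhile, write "consistent with Fab, Fd homodimer or a mixture."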